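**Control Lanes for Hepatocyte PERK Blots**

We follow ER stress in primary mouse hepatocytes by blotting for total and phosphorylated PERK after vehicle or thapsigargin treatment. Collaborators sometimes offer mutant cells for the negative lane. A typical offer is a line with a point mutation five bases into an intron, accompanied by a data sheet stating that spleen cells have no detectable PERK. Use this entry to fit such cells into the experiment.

1. **Plan for PERK in both vehicle and thapsigargin lanes.** A fifth-base change can permit some correct splicing, and a spleen blank cannot tell you what hepatocytes make. The related kinase GCN2 persists in Atchoum splice-mutant fibroblasts despite its reported absence from macrophages.
2. **Locate the epitope.** Products that skip an exon in frame may retain it and run near full size.
3. **First blot wild-type, mutant and validated deletion hepatocytes together, under both treatments.** This matters most, because the deletion shows what real absence looks like. A band missing only there is PERK, whereas one common to all is probably nonspecific.
4. **Use duplicate membranes for the two antibodies.** An empty phospho lane can conceal inactive protein, and antibody left from one probe can weaken the next.
5. **Record mutant signal divided by wild-type signal, each corrected for loading.** This estimates abundance but says nothing about function.
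6. **Accept the offered cells as negative only if total PERK is undetectable.** Otherwise use the deletion, since leftover kinase could confound the experiment.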